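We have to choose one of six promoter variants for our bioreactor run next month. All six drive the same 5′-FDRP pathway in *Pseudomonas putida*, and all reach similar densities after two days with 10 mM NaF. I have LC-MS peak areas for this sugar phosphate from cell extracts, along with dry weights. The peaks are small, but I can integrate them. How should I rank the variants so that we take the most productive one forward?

Hold off on ranking until you have measured the spent medium, because most of the 5′-FDRP is probably there. Fluoride can compromise membranes without lowering culture density, so the phosphate group does not guarantee retention. Your present peaks might favor the variant that retains the most over the one that makes the most.

Regrow the variants in replicate if you discarded the liquid. Analyze supernatant against submicromolar standards in matching medium, and also analyze the wash and cell extract. Spike parallel samples before processing to determine recovery.

Calculate each amount as concentration times volume divided by recovery, on a common culture volume. Then rank by (medium + wash + pellet)/cell dry weight. Where a pellet is below the quantification limit, calculate its contribution as both zero and that limit, and see whether the winner changes.

Before scaling up, stain the finalists with propidium iodide after a day in NaF, equimolar NaCl, or unsupplemented medium, normalizing to density. This can reveal fluoride damage, though it cannot exclude an exporter. Evidence for the split is limited, so sample both liquid and cells in the reactor too.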